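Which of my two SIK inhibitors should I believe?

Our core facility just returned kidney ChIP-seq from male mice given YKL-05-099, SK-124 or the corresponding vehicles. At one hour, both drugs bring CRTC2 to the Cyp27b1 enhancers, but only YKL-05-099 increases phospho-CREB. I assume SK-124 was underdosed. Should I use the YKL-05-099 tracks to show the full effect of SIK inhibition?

SK-124 may be giving you the more direct picture. Its CRTC2 recruitment indicates target engagement, and freeing CRTC2 requires no additional CREB phosphorylation. YKL-05-099 can also boost circulating parathyroid hormone (PTH), which activates protein kinase A and can multiply enhancer phospho-CREB several times over.

Before changing doses, follow serum PTH after each drug over roughly 30 minutes to 24 hours, making sure to cover hours one through three. Published experience with this rise is uneven, so don't assume it or infer it from mineral levels. Include FGF23, which can restrain later transcription.

Add a PTH-injected ChIP control with its own short time course centered on 30 minutes, as an hour may be too late. Compare normalized density ratios over matched vehicle, checking that the denominators contain enough reads.

If only YKL-05-099 elevates PTH, and injected hormone reproduces the phospho-CREB gain, present that gain as probably indirect. CRTC2 recruitment by two unrelated compounds is probably on-target. To distinguish this from your potency explanation, neutralize PTH: the phospho-CREB gain should go while CRTC2 stays.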